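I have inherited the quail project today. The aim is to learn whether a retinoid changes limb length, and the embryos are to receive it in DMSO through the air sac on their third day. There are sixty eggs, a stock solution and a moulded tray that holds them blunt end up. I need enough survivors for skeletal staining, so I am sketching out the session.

That tray tempts me to dose all sixty together. However, in early chicks, just minutes upright after DMSO reportedly costs lives, probably because the embryo floats against the dosed area. Tipping the egg should move it clear.

I will therefore keep wax molten beside me, seal each egg straight after injection and rest it sideways before picking up another. They will stay sideways throughout incubation.

The chicken evidence is informal and may not transfer to quail, so I will first compare survival in a few vehicle and untouched eggs.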